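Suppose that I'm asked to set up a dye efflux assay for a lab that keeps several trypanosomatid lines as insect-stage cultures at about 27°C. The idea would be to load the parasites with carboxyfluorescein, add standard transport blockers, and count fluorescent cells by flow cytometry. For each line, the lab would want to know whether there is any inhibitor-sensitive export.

The signal arises when untreated cells lose dye while blocked cells keep enough to land in a bright gate. A nearly empty gate can therefore mean either that there is little export or that my conditions reveal it poorly.

The second happens in Trypanosoma cruzi Y strain epimastigotes. Probenecid and indomethacin move few of them at their 27°C growth temperature, yet move roughly three to eight times as many at 37°C. That gain is unproven for other strains and species, so I'd treat 37°C as my starting point and check it with a parallel 27°C arm for every line.

I'd load in RPMI with glucose and 5 µM carboxyfluorescein diacetate for 30 minutes, then wash and chase without dye for 30 more. Probenecid at 7.5 mM or indomethacin at 600 µM would be present in both steps. Each arm would be gated on its own uninhibited cells, and a dead-cell stain would accompany every warm treatment.

I'll start at 37°C and score no line as negative on its 27°C result alone.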